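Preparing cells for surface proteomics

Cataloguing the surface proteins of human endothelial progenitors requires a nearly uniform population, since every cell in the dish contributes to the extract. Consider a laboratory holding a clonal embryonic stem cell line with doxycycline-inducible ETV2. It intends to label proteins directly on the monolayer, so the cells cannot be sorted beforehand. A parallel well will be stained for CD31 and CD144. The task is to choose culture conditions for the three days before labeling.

Most people would begin with a familiar mesoderm recipe, plating thinly and feeding Advanced DMEM/F12 with GlutaMAX and ascorbate. When ETV2 acts alone, however, that medium yields only about one double-positive cell in three, so the catalogue would largely describe other cells. Despite its reputation as a basal medium, it includes insulin, which reduces purity. Rich media may also sustain unconverted cells, although this is unproven.

The better procedure pairs a crowded culture with a minimal medium. Single cells are plated on Matrigel at 100,000–300,000 per cm² in mTeSR with 10 µM Y-27632. A day later, the almost confluent layer is rinsed and given plain DMEM/F12 containing 1 µg/mL doxycycline, without insulin, serum or growth factors. This is renewed daily. By 72 hours, purity usually exceeds 95%. The price is a fall in cell number, which must be met by plating more wells.

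These expectations rest on few lines and should be confirmed by staining three independent preparations. They may not extend to ETV2 mRNA delivery or protocols that induce mesoderm first.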